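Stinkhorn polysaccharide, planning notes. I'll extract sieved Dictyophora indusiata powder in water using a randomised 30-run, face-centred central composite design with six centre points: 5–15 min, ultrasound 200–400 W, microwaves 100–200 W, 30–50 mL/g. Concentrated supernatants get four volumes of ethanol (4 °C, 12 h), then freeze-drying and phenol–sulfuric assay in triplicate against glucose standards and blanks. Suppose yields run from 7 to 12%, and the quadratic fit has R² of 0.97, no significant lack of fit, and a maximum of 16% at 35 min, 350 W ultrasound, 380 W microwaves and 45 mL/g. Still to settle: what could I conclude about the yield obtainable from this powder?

Let's place the predicted maximum on our design. Ultrasound at 350 W and 45 mL/g lie inside it. However, we tested only 5–15 minutes and 100–200 W of microwaves, and a face-centred design has no points beyond those limits. In coded units, where our data span −1 to +1, 35 minutes is +5 and 380 W is +4.6.

Could the quadratic hold that far out? The R² and lack-of-fit test describe only the sampled region, and errors in the squared terms are magnified roughly 21–25 times at that point. We would also deliver about 800 kJ of nominal microwave energy, against at most 180 kJ tested. The extractable polysaccharide could run out, the water could boil, or chains could break into fragments that escape ethanol precipitation. The predicted four-point gain is nearly our whole observed range, so these uncertainties could easily erase it.

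We can conclude that this powder gives about 12%, as glucose equivalents, under the best tested conditions. The 16% is an unsupported extrapolation, and the true maximum remains unknown. We should confirm the best setting within the design, then step towards longer times and higher microwave power while monitoring temperature, and centre a new design where yield levels off.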